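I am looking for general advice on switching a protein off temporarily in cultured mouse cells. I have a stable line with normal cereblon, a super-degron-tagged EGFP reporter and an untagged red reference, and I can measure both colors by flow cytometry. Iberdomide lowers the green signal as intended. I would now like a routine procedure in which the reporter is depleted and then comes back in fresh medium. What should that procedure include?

The most important choice is how much drug goes in. Generous dosing seems safe, but following 0.1–1 μM, the signal recovers briefly at 3 h and loses ground by 6 h. Repeating the wash does not stop this. About 10 nM gives almost the same speed of depletion with normal mouse cereblon, and lets roughly 70% of the signal return by 3 h and persist at 24 h.

Begin with six-hour exposures to 1, 3, 10 and 30 nM. Rinse each into drug-free medium, alongside equally rinsed vehicle cultures and cultures that stay treated. Take a pretreatment sample, another at washout, and more at 3, 6 and 24 h.

For each sample, find the geometric mean intensities of the red-positive cells. Subtract background from green, divide by red, and divide again by the vehicle ratio.

Your routine dose is the lowest that depletes sufficiently and shows no appreciable drop from 3 h to either later sample. Plan around incomplete restoration, and repeat this check whenever you change the line or the tagged protein.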